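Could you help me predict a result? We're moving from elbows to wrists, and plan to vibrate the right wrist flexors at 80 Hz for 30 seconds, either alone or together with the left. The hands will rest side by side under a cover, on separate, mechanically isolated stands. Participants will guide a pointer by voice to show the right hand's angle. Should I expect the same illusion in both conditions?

Most people would worry about vibration travelling through the furniture, but your isolated stands deal with that. What catches my eye is that the unreported hand is aligned with the reported one, and its input changes between conditions. Paired limbs held that way are probably sensed partly relative to each other, so stimulating both can make either seem less displaced.

At the elbow, vibrating the other biceps reduces the extension illusion by roughly a fifth, or 2–3°, when the forearms are parallel, even though people answer with a pointer. I'd therefore suspect a smaller illusion when both your wrists are vibrated, and pooling the conditions would then understate the one-wrist response. I can't promise that effect at the wrist, or give you its size.

For elbows, the influence nearly vanishes when the other forearm is swung outward, which gives you a test. Run left vibration on and off, both with the hands side by side and with the left forearm turned out 90° at the same height. Always vibrate the right, randomise at least three repeats of each condition, and wait for baselines to recover. For each person, subtract the two-wrist illusion from the one-wrist illusion. If that gap is larger side by side, use the outward posture whenever you want the right wrist's own response.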